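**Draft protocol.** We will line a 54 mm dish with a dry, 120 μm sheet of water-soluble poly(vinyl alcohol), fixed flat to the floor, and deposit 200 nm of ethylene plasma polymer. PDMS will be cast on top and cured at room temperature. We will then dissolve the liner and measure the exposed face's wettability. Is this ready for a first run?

**Comments.** Casting onto a thin coating over a much thicker temporary layer recalls a difficulty with liquid PEG. There, 120 μm would yield bare silicone, and only about 20–30 μm is used, probably because the wrinkled skin sinks unless it touches the dish.

Sinking requires something that flows. This liner is solid throughout deposition and curing, so it supports the coating everywhere, and its thickness can stay as specified. Go ahead.

1. Fix the liner and deposit the coating.
2. Cast the PDMS and cure it fully.
3. Dissolve the liner, then rinse and dry the silicone.
4. Measure contact angles at several positions.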